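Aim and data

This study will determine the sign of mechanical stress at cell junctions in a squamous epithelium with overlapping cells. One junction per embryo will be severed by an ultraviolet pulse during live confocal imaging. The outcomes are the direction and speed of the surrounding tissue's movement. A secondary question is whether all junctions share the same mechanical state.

Eligibility. The primary analysis will include only cuts that spare nuclei. Nuclei can underlie junctions in such tissue, and hits are associated with outward movement resembling tension, so junction imaging alone could give the wrong sign. We will record histone-RFP and cadherin-GFP stacks immediately before firing and again afterwards. Targets must clear all nuclei by a margin set from pilot damage. An assessor blind to movement will identify hits, which will be reported separately.

Measurement. Particle image velocimetry will compare 3 µm projections at −1 and +5 seconds, using 3 µm interrogation and 6 µm search windows and dropping the smallest tenth of vectors. Vector v at p is inward relative to cut c when v·(c−p)/(|v||c−p|) exceeds zero. We will report speed and inward fraction per embryo.

Controls. Uncut tissue should barely move, and known tensed tissue should recoil. Because the nuclear association rests on amnioserosa alone, we will also cut deliberately over nuclei and tabulate direction by hit status.

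Inference. Local tension will be considered only for outward movement with intact nuclei. Inward movement alone will not exclude leakage or wound contraction.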